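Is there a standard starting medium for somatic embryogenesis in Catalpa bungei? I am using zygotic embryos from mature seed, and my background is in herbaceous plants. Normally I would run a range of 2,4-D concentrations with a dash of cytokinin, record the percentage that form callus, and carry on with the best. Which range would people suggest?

I would start with cytokinin dominant: MS plus 1.5 mg/L benzyladenine (BA) and 0.2 mg/L naphthaleneacetic acid (NAA), in the dark at 25°C. Your usual series can give respectable callus percentages with these embryos, but the tissue tends to be brown and to die after transfer.

On the BA medium, something over half the explants should make green, compact callus. Keep it, even if your training says otherwise. Going up to 2.0 mg/L BA mostly adds browning.

Two further media are needed. Use DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, on a 16-hour photoperiod, to obtain yellow-green callus. Then put that on ordinary or 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. A small minority should turn embryogenic in about three weeks, which you should not expect on DKW.

This advice rests on a single genotype and does not rule out 2,4-D with more cytokinin or immature embryos. Check your own material by logging callus colors separately and following each through to embryos.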